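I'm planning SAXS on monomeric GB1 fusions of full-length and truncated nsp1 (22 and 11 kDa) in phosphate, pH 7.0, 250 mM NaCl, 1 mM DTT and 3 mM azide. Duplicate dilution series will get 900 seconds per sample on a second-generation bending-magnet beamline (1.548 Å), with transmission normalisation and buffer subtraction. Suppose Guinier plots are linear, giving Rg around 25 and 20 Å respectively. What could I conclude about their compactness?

Fifteen minutes in the beam makes me think first about radiation damage, since aggregation would inflate Rg and make a compact protein look extended. But what matters is dose, and a second-generation bending magnet delivers orders of magnitude less flux than a modern undulator. Exposures of this length are ordinary on such a source, and the DTT gives some protection against radicals. Aggregation sufficient to add many ångströms would also usually produce a low-angle upturn, whereas your Guinier plots are linear. I wouldn't attribute these sizes to damage, and the dilution series lets you account for interparticle effects.

So what should proteins this size measure? Taking 22 and 11 kDa as the masses of the whole fusions, they contain roughly 200 and 100 residues. A compact globular protein has an Rg of roughly 2.2 × N^0.38 Å, giving about 16 to 17 Å and 13 Å. Fully unfolded chains of those lengths would be around 45 and 30 Å. Both of your values fall between these limits, at roughly one and a half times the compact expectation.

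Does 20 Å make the truncation more compact than the longer construct? Halving the mass at constant shape and density reduces Rg by a factor of about 1.26, and 25 divided by 20 is 1.25. The drop is just what the smaller mass predicts. These radii describe the whole fusion, so the expansion could come from separated domains, flexible linkers or disordered nsp1 segments, and Rg doesn't apportion it among them.

You could conclude that both fusions are appreciably more extended than single compact globules, though more compact than fully unfolded chains. The truncated one is smaller, but the two are about equally expanded for their mass.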